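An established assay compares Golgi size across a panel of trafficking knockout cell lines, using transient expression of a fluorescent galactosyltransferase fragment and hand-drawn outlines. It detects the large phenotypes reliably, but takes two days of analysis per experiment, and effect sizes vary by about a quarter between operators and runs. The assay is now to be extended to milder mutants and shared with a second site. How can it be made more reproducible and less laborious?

Replace hand outlining with automated segmentation, and transient expression with an endogenous marker, since variable expression alters apparent Golgi size.

- Stain for GM130, with nuclear and whole-cell stains. Add giantin if knockouts might displace GM130. For live imaging, use a knock-in or stable low-expressing line. If you keep galactosyltransferase, check it against GM130 in each knockout, since impaired recycling can deplete Golgi enzymes and mimic a smaller Golgi.
- Standardise seeding density, fixation, pixel size and confocal z-spacing.
- Share one fixed CellProfiler pipeline reporting Golgi area per cell, normalised to cell area, and fragment count. Spot-check masks blind.
- Include parental cells and a strong mutant on every plate, normalising to the parental.
- Measure about 200 cells per line in at least three independent experiments, treating experiments as replicates.

First, run the pipeline on existing images to see how much variation came from outlining. Then have both sites image the same slides before testing milder mutants.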